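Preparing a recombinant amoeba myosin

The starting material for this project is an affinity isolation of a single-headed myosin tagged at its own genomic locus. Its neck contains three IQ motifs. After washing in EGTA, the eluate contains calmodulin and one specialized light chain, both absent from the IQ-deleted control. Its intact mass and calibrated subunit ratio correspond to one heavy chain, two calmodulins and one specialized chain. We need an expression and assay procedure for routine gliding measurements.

Affinity isolation data arise by capturing a heavy chain and rinsing away whatever does not stay attached. Fast-dissociating partners can disappear, and calmodulin in EGTA is sometimes among them. When the recovered chains cannot account for the neck, a parallel calcium isolation and titrations of each candidate are needed to find what was lost. Here the washed, endogenous complex has three chains for three motifs. Nothing is missing, so use the identified partners and follow the ordinary procedure.

1. Coexpress the heavy chain with the specialized chain and the amoeba's own calmodulin. These are the proteins that the motor carried out of its native cells, and supplying them avoids reliance on the host's versions.

2. Lyse the cells in cold buffer containing magnesium ATP, EGTA and protease inhibitors. ATP releases the motor from actin, while EGTA keeps conditions close to those in which the complex has already stayed intact.

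3. Capture the heavy chain by its tag, wash and elute. Pulling on the heavy chain lets unassembled light chains pass through the resin.

4. Run size exclusion and pool the main complex peak. This removes aggregates, which can pin filaments to the coverslip, along with remaining free subunits.

5. Compare the first batch with the endogenous complex by mass and subunit ratio. This is routine confirmation that the expression host made enough of each component.

6. Attach the motor to a flow cell, block the surface, and introduce fluorescent actin followed by standard EGTA motility buffer with ATP. Hold the temperature constant, because speed depends on it.

7. Record speed and the fraction of filaments moving for independent preparations, so that batch variation is visible. Report the chain composition with the results. As long as the motor remains fully occupied under assay conditions, there are no vacancies for a supplement to fill.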